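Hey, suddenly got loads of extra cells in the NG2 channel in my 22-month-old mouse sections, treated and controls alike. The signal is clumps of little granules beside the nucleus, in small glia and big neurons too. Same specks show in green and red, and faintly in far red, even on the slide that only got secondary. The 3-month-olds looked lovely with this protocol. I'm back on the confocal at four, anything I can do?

That's almost certainly lipofuscin, the autofluorescent pigment that builds up with age, and you can quench it before four.

Float the coverslips off in PBS. If you can borrow TrueBlack, dilute it 1:20 in 70% ethanol, apply for 30 seconds and rinse three times in PBS. Otherwise, use filtered 0.1% Sudan Black B in 70% ethanol for 10 minutes, rinse briefly in 70% ethanol and wash well in PBS. Start dissolving it now, as it's slow. Avoid detergent afterward and use aqueous mountant. Try the secondary-only slide and one stained section first, since quenching can dim NG2 and Sudan Black adds far-red background.

If there's no time, collect an unused channel and mask the granules that appear in both, or spectrally unmix using your secondary-only slide as the reference. Count only cells with NG2 outlining the soma and branching processes, remembering that real OPCs can contain granules too.

For the final comparison, treat the young sections identically so quenching doesn't become an age effect.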